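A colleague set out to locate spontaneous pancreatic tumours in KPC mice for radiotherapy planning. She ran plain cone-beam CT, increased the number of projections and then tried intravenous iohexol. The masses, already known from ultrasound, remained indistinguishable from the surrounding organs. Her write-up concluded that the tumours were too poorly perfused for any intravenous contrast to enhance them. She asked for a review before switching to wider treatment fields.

The conclusion goes beyond what she tested. Iohexol is gone within minutes, so its failure does not exclude gradual uptake of another agent. Fenestra LC, an iodinated lipid intended for the liver, does accumulate in KPC tumours, although the mechanism is unknown.

Before widening the fields, she should administer it intravenously at the supplier's recommended dose and wait a full day. Scanning after an hour would chiefly reveal vessels and seem to confirm her view. At 24 hours, she should expect an irregularly enhanced mass whose brightness spans the range from kidney to liver. Suitable settings are 1440 projections at 60 kV and 0.8 mA.

Liver and spleen will also be bright, so anatomy must guide identification, and the contour should include the mass's darker areas. Contrast can remain for six days or more, so she should look before redosing.

This rests on few mice from one model and provides no Hounsfield cutoff. She should verify it in several known tumours by ultrasound or dissection, and validate transplants or metastases separately.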